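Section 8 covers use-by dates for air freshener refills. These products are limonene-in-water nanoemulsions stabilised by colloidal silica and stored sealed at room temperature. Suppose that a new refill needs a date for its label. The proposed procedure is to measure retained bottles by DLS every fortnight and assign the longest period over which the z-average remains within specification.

Limonene dissolves slightly in water, enough to permit Ostwald ripening. In copolymer-stabilised dodecane, weeks of ripening barely register in the z-average, which I suspect is too blunt a summary. Our refills could share that problem.

1. Pair DLS with analytical centrifugation on replicate bottles from day zero, to test whether DLS misses growth here.
2. Compare volume-weighted distributions and their standard deviations, since coarsening can appear as broadening or a second population.
3. Set the use-by date at the last sampling age before the distribution departs from the fresh one by more than replicate variation.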